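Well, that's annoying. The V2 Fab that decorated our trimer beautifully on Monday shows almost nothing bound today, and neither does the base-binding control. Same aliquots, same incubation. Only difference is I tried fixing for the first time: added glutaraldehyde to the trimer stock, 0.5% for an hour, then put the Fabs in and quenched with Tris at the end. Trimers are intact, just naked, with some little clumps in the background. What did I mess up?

Almost certainly it's the order. Glutaraldehyde modified the trimer's lysines before the Fabs could bind, and V2 epitopes are often lysine-rich. It was also still active when the Fabs went in, so it probably damaged them and crosslinked them into those clumps.

- Start with unfixed trimer, since the treated stock can't be rescued, and form the complex as on Monday in HEPES or PBS.
- Then add about 0.1% glutaraldehyde for five minutes, since 0.5% for an hour is harsh.
- Quench with 50 to 100 mM Tris for ten minutes, then dilute and stain.

Grid some of the mix just before fixing to confirm the aliquots are fine. If only the fixed half loses Fab, drop to 0.02 to 0.05%. Given Monday's result, you can also simply skip fixation.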